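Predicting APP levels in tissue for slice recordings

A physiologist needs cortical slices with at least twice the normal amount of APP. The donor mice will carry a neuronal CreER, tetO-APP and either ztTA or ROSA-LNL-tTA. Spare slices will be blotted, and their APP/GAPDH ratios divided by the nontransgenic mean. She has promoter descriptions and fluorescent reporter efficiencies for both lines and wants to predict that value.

The natural first move is to scale expression by reporter efficiency, favoring ztTA. But the blot sums endogenous and added protein, so approximately F = 1 + r × t × a. Here r is the fraction of cells recombined, t is the fraction of those making sufficient tTA, and a is responder output in endogenous units. Reporters fix none of these for another cross, and any zero gives F = 1. Expect that here with ztTA, and roughly 2–3 with ROSA-LNL-tTA. Choose the latter and, because evidence is sparse, confirm human APP with 6E10 before expanding.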